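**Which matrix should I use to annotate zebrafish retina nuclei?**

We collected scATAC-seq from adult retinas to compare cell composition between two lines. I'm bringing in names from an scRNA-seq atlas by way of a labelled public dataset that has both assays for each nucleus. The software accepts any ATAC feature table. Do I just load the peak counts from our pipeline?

Start with gene activity scores, and keep the paired dataset as your intermediary. For both ATAC datasets, tally fragments across gene bodies extended 2 kb upstream, normalize alike, and run the transfer on those tables.

Peaks will run, but any single nucleus misses most of them. Gene totals are less patchy, which seems to repay the loss of distant enhancers and can mean fewer wrong calls. This isn't established for fish retina, so hide the labels of some paired nuclei, exclude them from training, and see which input recovers each type better.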